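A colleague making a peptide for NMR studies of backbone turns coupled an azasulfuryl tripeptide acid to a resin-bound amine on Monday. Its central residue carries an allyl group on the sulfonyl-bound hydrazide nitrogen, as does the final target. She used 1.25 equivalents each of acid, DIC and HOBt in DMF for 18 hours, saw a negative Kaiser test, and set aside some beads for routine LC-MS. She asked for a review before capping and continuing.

Her procedure is appropriate, and she should carry on as planned. Direct coupling becomes unreliable when the middle residue is unsubstituted azasulfurylglycine, with a hydrogen on the hydrazide nitrogen adjoining sulfur. Activating that kind of acid can attach the first amino acid alone, which uses up resin amines and makes a color test look reassuring. The remedy in those cases is to carry Fmoc on that nitrogen through the coupling.

In her building block, allyl already occupies the position. Fragments substituted there couple well, so she has no reason to remake it or add a protection step. Allyl has proved hard to remove from this nitrogen, which would matter if she needed the NH back, but it belongs in her finished molecule.

The negative Kaiser test can therefore take its ordinary meaning, that the available amines have been acylated. The beads she saved will provide the normal confirmation of identity. Once she sees the calculated mass, she can cap with acetic anhydride, deprotect the N-terminus and add the remaining residues.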